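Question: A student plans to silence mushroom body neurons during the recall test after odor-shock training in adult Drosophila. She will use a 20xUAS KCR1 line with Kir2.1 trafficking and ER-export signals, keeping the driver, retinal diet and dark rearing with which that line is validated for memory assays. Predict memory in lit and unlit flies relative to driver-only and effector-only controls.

Model answer: The design pairs abundant expression with improved membrane targeting, which can disrupt behavior before activation if the neurons tolerate the protein poorly. Dark leak and overload are possible reasons. Aion with these signals, for example, depresses the larval baseline at 20xUAS, masking part of the neurons' contribution, and should start at 5xUAS.

Tolerance is specific to the construct, however, and this is KCR1 under its validated conditions, where 20xUAS leaves unlit memory intact. Moving to 5xUAS would exchange a working level for an untested one. She should proceed as planned, expecting unlit flies to remember as well as both genetic controls, and lit flies to show reduced, though not necessarily abolished, memory.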